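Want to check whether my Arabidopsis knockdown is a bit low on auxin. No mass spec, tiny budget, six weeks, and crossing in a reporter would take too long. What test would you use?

I'd test root growth on ACC, because the response depends on auxin synthesis and can expose a mild shortage. Grow 20 seedlings per genotype vertically for three days in darkness on 0, 0.2, 1 and 10 µM ACC, including wild type and ideally taa1.

- If knockdown roots stay longer relative to their untreated controls, repeat with about 10 nM IAA. Restored sensitivity supports low auxin, while continued resistance suggests a signaling or transport defect.
- Give the untreated plates four more days upright in continuous light. This sequence can make mildly auxin-deficient roots wander and their tips degenerate. Check that taa1 responds, though your line may differ.
- If your gene acts mainly in shoots, compare hypocotyls at 22°C and 28°C in the light instead, since low auxin blunts elongation in the warmth.

Each round takes about a week, leaving time for repeats and qPCR of IAA19 and GH3.3. The evidence is indirect, so report it as consistent with reduced auxin.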